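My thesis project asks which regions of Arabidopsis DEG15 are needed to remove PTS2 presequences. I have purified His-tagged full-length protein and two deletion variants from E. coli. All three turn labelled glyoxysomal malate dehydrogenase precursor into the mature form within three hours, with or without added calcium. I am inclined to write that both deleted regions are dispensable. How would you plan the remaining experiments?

Hold that conclusion, because none of your proteins has yet shown specific processing. This precursor is cut at the right place even by unrelated proteases, so a variant that retains only general protease activity could look fully functional. You need each protein, starting with the full-length one, to process both thiolase and glyoxysomal citrate synthase.

First, make those two precursors by radiolabelled translation and remove aggregates with a 20-minute spin at 50,000 × g. Carry your present substrate along just to confirm proteolysis.

Next, prepare fresh enzymes and check them by SDS-PAGE. Breakdown worsens during a night at 4°C and returns after gel filtration.

Assemble reactions from 10 µL each of enzyme and substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Keep them at 30°C and analyse three-hour and overnight samples. Every gel needs mature standards, a buffer blank and a catalytically inactive enzyme. These conditions are not proven to support native processing, so seek some plant-derived dimer to demonstrate cleavability and set quantitative cutoffs.

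In parallel, give each enzyme 0.13% β-casein at 30°C, taking samples immediately and after 4 and 24 hours. Digestion exposes general protease activity.

Call a protein competent only if both new substrates give distinct mature-sized bands not found in the negative controls. Less product with chelators makes that call firmer.

Even the full-length protein may fail despite calcium and calmodulin, although evidence on bacterial expression is narrow and yours might work. If it fails, these preparations cannot tell you which regions matter. Put all three constructs into a deg15 knockout with their peroxisomal targeting signal intact, and immunoblot for precursor and mature thiolase and malate dehydrogenase. The latter is trustworthy in plants, where its maturation requires DEG15. Full-length DEG15 should restore both. Before calling a region essential, show that the inactive deletion protein accumulates, since a transcript cannot rule out instability.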